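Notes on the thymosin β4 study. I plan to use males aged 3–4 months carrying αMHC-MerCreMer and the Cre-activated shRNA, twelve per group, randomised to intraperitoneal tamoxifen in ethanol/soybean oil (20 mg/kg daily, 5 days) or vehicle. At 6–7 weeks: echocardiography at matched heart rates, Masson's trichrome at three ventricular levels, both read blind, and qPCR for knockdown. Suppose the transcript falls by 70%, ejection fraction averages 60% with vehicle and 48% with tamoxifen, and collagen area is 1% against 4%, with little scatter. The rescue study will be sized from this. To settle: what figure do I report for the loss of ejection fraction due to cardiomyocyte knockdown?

The obvious figure is 12 percentage points, a 20% relative fall, backed by good knockdown and four times the collagen.

However, only the tamoxifen group has active Cre. Nuclear MerCreMer can damage cardiomyocyte DNA and kill cells without any floxed target, and five daily injections at this dose are not safely below that range. Waiting 6–7 weeks allows transient dysfunction to resolve, but scar persists. Cre injury would push both readouts in the observed direction and could plausibly explain much or all of this difference. Blinding, tight scatter and qPCR cannot separate the two causes.

I therefore have no figure for knockdown itself. The 12 points represent tamoxifen, Cre activation and knockdown combined, and a rescue study sized from them could be badly underpowered. I will add MerCreMer littermates lacking the shRNA, matched for Cre copy number and given tamoxifen or vehicle. If tamoxifen costs them 9 points, for example, only about 3 belong to knockdown. That difference, with its confidence interval, is what I will report and use for sizing.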